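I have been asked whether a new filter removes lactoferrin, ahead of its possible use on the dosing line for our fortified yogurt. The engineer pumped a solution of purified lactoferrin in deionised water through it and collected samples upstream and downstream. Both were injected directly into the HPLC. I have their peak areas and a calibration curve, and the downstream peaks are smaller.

My routine is to read concentrations from the curve, which can mislead when dairy components hamper extraction or heparin capture. Such samples need spikes and, if recovery disappoints, pH 6.0 phosphate with urea, salt, EDTA and detergent.

This feed was only protein and water, however, and it was injected directly. There was no extraction or capture to fail. I will calculate filter loss as 100 × (1 − downstream concentration / upstream concentration) and judge it against replicate scatter. Recovery from foods varies among labs, so I will check that separately if yogurt samples follow.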